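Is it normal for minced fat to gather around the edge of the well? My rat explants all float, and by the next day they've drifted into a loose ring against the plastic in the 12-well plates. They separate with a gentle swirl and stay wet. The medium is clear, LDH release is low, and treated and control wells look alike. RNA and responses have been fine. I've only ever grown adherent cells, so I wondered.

Yes, that's completely normal. Fat floats because it is mostly lipid, and floating pieces get drawn to the wall and to each other by the curved liquid surface, much as cereal gathers at the edge of a bowl. Explants don't need to attach. With pieces that stay wet and separate easily, low LDH, and good RNA and responses, you have no reason to change anything or weigh them down.

The main difference from adherent cells is that the tissue is easily lost during medium changes. Tilt the plate and draw medium from beneath the pieces with a hand pipette and a fine tip, since a vacuum line will swallow them. Premix treatments in warm medium, so that no piece meets a concentrated drop, and give every plate the same gentle swirl. At harvest, lift the pieces out with forceps or catch them on nylon mesh, then blot briefly and freeze.

It would only be worth another look if pieces began drying on the wall above the medium, or if you saw a growing oil slick, which means adipocytes are breaking. A few oil droplets after mincing are expected. Otherwise, carry on as you are.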